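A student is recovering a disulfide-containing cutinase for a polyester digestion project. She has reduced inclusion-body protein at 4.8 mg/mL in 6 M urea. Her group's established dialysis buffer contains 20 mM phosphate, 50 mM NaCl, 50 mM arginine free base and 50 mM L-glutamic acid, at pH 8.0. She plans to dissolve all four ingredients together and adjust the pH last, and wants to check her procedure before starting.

**Question 1. When can adjusting the pH last undermine a refold, and does that apply here?**

It can do so when a recipe relies on arginine free base being added after the phosphate has been set. Without an acid to balance it, the base raises the working pH to approximately 10–10.5. That rise may help keep folding chains apart, although the evidence is narrow. Such a recipe calls for comparing titrated and untitrated buffer on small samples.

This recipe, however, contains one mole of glutamic acid for every mole of arginine. The acid neutralises the base, so the finished mixture is not strongly alkaline in any order of addition. Her adjustment takes away no hidden benefit, and her plan is sound.

**Question 2. How should she prepare the buffer and remove the urea?**

She should dissolve the ingredients in about nine tenths of the final volume, cool the solution, adjust it to pH 8.0 and top up with water.

With the protein stirring on ice, she slowly adds an equal volume of buffer containing 2 M fresh urea, reaching 4 M. Two further doublings with 1 M urea give 2.5 M and then 1.75 M. Half a volume of urea-free buffer completes a twelvefold dilution, leaving 0.4 mg/mL protein. She then dialyses in the cold for about 16 hours, renews the bath, and continues for another 6–12 hours.

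**Question 3. How will she know that the preparation is usable?**

She should check cloudiness at 340 nm, centrifuge the sample, and measure both protein concentration and esterase activity in the supernatant. A non-reducing gel will reveal oligomers joined by disulfides. Total recovered activity is the best measure of success, because staying dissolved does not prove correct folding. Finally, she should move a small portion into storage buffer and confirm that it remains soluble and active before transferring the rest.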